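A treatment that suppresses an identifying signal makes the affected cells drop out of the count. Some prenatal exposures, for example, cause mouse neurons to lose a subtype marker. They can still be found by staining an engineered enzyme made from the same gene, possibly because that protein lingers.

Similarly, cultured cells fused by a fluorescent virus stop glowing as they die, yet those still attached are recognisable as clumps of nuclei. In both cases, another way of looking reveals them.

**Exercise.**

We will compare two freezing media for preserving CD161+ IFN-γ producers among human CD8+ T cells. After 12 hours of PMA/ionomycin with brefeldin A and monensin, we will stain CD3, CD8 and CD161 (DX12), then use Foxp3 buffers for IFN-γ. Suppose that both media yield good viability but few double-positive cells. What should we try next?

**Solution.** The assay itself perturbs the cells before identifying them, which can leave them present but unrecognised. Stimulation acts here like the prenatal exposure or infection, and surface CD161 is the fading signal. We could reject two good media for a loss caused by the test.

Our second look needs no substitute marker, because CD161 is apparently taken inside and remains at least partly detectable. Repeat the assay, moving DX12 into the anti-IFN-γ mix after permeabilization and Fc blocking, for 30 minutes at 4°C. Run both staining orders on stimulated and unstimulated cells. The new order should bring the stimulated CD161+ frequency nearer its unstimulated reference.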